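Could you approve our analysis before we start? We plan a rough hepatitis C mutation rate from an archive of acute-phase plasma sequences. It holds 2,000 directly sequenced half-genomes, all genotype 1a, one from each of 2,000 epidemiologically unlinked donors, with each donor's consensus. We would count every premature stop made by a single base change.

Your tally equates sightings of a mutation with occasions on which it arose. That fails when a sample contains several descendants of one mutant. Even stop-bearing genomes can persist in a patient, probably on proteins from intact neighbours, so matching stops within one host usually count once.

Double counting, however, needs at least two genomes that could have inherited the same stop. You have one per donor, and the infections are unlinked. Stops in different hosts count separately, even at the same position.

Go ahead, then. Take every stop as your count N, sum the possible stop-creating substitutions over all genomes to get T, and report 3N/T with an exact Poisson interval.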